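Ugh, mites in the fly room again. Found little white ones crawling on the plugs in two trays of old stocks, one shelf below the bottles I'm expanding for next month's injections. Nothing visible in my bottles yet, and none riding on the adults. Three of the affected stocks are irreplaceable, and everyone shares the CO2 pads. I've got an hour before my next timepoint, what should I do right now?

Spend this hour on containment, and handle your clean bottles before touching anything infested. White mites on old cultures are most likely food mites, so your irreplaceable stocks should be recoverable.

1. Take ten minutes to check your bottles under a scope, especially the plugs and rims. Wipe the outsides with 70% ethanol and move them to a clean tray away from that shelving and other people's stocks, since they may be exposed. Stand the tray over a shallow soapy water moat or ring it with double-sided tape.
2. Spend five minutes bagging both infested trays, taking them out of the fly room and warning everyone to check their stocks and clean the pads.
3. Use the next twenty to tip adults from each irreplaceable stock into fresh vials, without CO2, making two copies if numbers allow. Use tight, dense plugs. Keep these and the originals on separate moats in quarantine, as the originals are your backup. Bag whatever is dispensable and freeze it at -20°C for at least 48 hours before disposal.
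4. Change gloves and give fifteen minutes to wiping the shelves, benches and CO2 pads with ethanol. Swap out and freeze the brushes, empty the morgues, and wash your hands before your timepoint.

Afterwards, flip the rescued adults every day or two for three or four transfers, which leaves mites and their eggs behind. Rebuild from the last vials, and discard the originals only once you have clean progeny. If mites persist or adults are scarce, pick pupae, brush them clean in water under the scope and move them to fresh food. Keep the stocks in quarantine for two clean generations.

Your injections can probably stay on schedule. Set up backup bottles in another room tomorrow, inspect twice a week, and discard bottles by about day 18, because old cultures are where mites build up. Check around empty pupal cases, where you'll often spot them first.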